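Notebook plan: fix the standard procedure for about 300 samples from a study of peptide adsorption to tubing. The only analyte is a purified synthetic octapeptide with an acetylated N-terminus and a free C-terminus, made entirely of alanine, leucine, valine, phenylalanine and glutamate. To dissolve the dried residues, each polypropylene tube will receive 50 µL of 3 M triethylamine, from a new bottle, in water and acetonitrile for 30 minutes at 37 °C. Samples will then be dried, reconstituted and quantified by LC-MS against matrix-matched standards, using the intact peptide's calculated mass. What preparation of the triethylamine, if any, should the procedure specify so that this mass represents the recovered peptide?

We would be trusting that the triethylamine acts only as a volatile base, so let's make the case that it doesn't. At 3 M it makes up roughly 40% of the liquid, and each tube gets 150 µmol. Even a trace impurity could therefore outnumber an adsorbed peptide residue. Triethylamine can contain diethylamine, acetaldehyde and oxidation products, and a new bottle doesn't guarantee their absence. If one of them modified the peptide, we would lose signal at the calculated mass and mistake it for lower recovery.

But we need somewhere for that chemistry to happen. Acetaldehyde would go for a free amine, and our N-terminus is acetylated, with no lysine in the sequence. Oxidants would want methionine, cysteine or tryptophan, and we have none; phenylalanine is unreactive under such mild conditions. Diethylamine meets only unactivated carboxylates, with which it forms salts rather than amides. The impurities may well be there, but they have no plausible target.

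What about the base itself? Half an hour at 37 °C is too gentle for appreciable hydrolysis of the backbone or acetyl group. We have no asparagine or glutamine to deamidate and no serine or cysteine to eliminate, and the blocked terminus prevents pyroglutamate formation. Epimerisation should be slight and would leave the mass unchanged anyway. Deprotonating the glutamates should actually help this otherwise greasy peptide dissolve.

That leaves what survives drying. Some triethylammonium may remain as a counterion, but it exchanges away on reconstitution and chromatography. Residual amine can suppress ionisation, as can material leached from polypropylene, and those are the effects our matrix-matched standards already account for. Distilling the reagent would add work without protecting anything.

We should specify triethylamine as supplied from the new bottle, made up to 3 M in the water and acetonitrile, with no purification or other pretreatment. We can be confident that the intact calculated mass will represent the recovered peptide, and run the samples as written.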